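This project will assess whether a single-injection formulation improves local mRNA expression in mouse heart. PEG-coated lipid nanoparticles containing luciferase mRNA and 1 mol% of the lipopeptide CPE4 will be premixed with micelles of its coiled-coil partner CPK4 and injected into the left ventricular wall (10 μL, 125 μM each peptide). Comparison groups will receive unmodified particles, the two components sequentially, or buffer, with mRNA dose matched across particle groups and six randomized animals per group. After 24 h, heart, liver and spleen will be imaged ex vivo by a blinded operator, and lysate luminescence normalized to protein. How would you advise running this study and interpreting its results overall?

Let's follow one particle. In the tube it meets CPK4 micelles, and pairing begins quickly. Could it become tied to its neighbours? Some clustering is plausible at roughly 12.5 mM lipid, but PEG resists the close contact needed for fusion, and CPK4 can leave its micelle and settle on the same particle. To spoil delivery, clusters would have to sediment or lodge in the needle. Smaller ones matter little, because we deposit them directly among the target cells. A fixed, short wait and a size check at injection concentration are enough.

Once injected, our particle is squeezed by beating muscle and either stays or escapes towards the liver and spleen. Premixing means both peptides arrive together, whereas sequential injections may not overlap. Uptake and translation follow over hours, so luciferase should still be readily measurable at 24 h.

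We can run this as planned, keeping injection depth, total volume and substrate timing consistent. We take heart lysate luminescence per milligram as the primary outcome, with liver and spleen showing off-target expression. A gain over unmodified particles supports improved local expression, and matching or beating sequential dosing supports the single injection, though neither establishes fusion or identifies the expressing cells.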